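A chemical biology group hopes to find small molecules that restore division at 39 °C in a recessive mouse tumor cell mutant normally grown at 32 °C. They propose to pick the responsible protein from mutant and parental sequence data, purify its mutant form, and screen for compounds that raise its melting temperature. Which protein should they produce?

Keep truncated genes in contention with missense genes before choosing any protein. The reason lies in how such a mutant is obtained. It is kept because it divides when cool and fails when warm, and two kinds of cell meet that test. One makes a protein that heat disables. The other makes none of a protein that it needs only at high temperature, as with DIAPH3 loss in mouse FM3A cells. Whether heat creates that need or disables a backup protein is unresolved.

Growth cannot distinguish the two kinds. Yet a mutagenized clone also carries incidental substitutions, so a missense-only analysis can offer a convincing target even when the causal protein is absent. The whole screen would then be aimed at a bystander.

Each remaining step follows from what is still undecided.

1. Recessiveness points to homozygous changes that the parent lacks, so collect those of both classes. Failure was selected at 39 °C, so retain genes that appear expendable at 37 °C.
2. Lesions in one gene can interrupt different stages, so use cell division in general to shorten the list. This can leave just a few genes, though other rankings might do as well.
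3. The right gene should complement the defect. Compare wild-type cDNA and empty vector at 32 °C and 39 °C, and downgrade expressed cDNAs that fail.
4. A rescued truncation may still yield protein. Immunoblot both lines at 32 °C using an epitope before the truncation. A fragment is potentially heat-labile, while no detectable product suggests complete loss.
5. Remove the gene from the parent at 32 °C. Temperature sensitivity reversed by cDNA demonstrates that loss suffices. Any other outcome directs attention to the fragment or additional mutations.

If the causal allele yields a protein, confirm that it is unusually heat-labile before screening for stabilizers. If it is a null, there is no product to stabilize, so screen cells for restored division instead.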